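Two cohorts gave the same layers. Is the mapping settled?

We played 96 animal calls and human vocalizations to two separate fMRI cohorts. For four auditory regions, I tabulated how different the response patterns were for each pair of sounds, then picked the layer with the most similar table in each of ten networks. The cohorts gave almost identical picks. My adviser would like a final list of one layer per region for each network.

You have shown that representational similarity analysis (RSA) is reliable here. Both cohorts went through the same metric, though, so they share its preferences. RSA takes every unit as it comes, and a layer can lose for carrying extra features that regression would ignore. Nobody has established which treatment is right.

Fit cross-validated ridge models from time-averaged activations to each voxel. Score held-out predictions as r² divided by the product of the measured and predicted responses' reliabilities, and take the median winning layer per region and person. Retain networks that outpredict a spectrotemporal filterbank. Under both metrics, calculate depth as (index − 1)/(number of layers − 1) and average across people.

Your cohorts now provide the yardstick. Over all network-region pairs, correlate cohort one with cohort two for each metric, then correlate regression with RSA. If each metric agrees with itself far better than with the other, a third cohort is unlikely to close the gap. A metric that disagrees with itself is noisy.

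Give your adviser a column for each metric, naming a single layer only where they match. The shared result might simply be that non-primary regions sit deeper, which you can test under each metric with paired signed-rank tests across networks.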